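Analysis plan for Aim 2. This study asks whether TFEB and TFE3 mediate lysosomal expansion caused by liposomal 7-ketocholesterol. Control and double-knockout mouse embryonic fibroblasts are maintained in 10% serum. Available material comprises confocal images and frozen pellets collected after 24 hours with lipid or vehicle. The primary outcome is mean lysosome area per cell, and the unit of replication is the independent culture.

A conventional genotype-by-treatment test at one dose would credit the factors with a downstream role even if the knockout never received the sterol. Fed double-knockout fibroblasts can accumulate less dextran and show no detectable cholesterol gain from liposomes. Because support is narrow and findings differ among laboratories, we will verify the deficit and its size locally.

**Calibration.** Both lines will undergo a concentration and time series with matched vehicle, extended upward for knockouts. Washed cells will be assayed for 7-ketocholesterol by mass spectrometry, with early samples to limit the influence of retention. Load will equal treated content per milligram of protein minus vehicle content per milligram of protein. Labeled cargo will be imaged to confirm lysosomal arrival.

**Fluid uptake.** Parallel cultures will receive a brief pulse of dextran with a pH-insensitive label. Common acquisition settings must avoid saturating controls while resolving knockouts above background. Albumin uptake and receptor abundance will not replace cargo measurements.

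**Exposure selection.** The primary comparison will use line-specific concentrations yielding equal low, intermediate and high loads. Duration affects the response and will be changed only if concentration adjustments fail. Vehicle toxicity will be assessed throughout. An equal-dose arm will estimate the total genotype effect.

**Model.** Using loads remeasured in the main experiment, we will fit area = genotype + load + genotype × load within the common range. Coincident curves will favor a delivery explanation, and distinct curves a function after uptake. Absent a common range, we will report mediation as unresolved and pursue alternative delivery or acute depletion after loading.

**Corroboration.** Controls will be examined for nuclear entry of both factors and induction of their targets. Negative findings will count against mediation. Re-expression will not be considered sufficient evidence, since it could merely repair uptake.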